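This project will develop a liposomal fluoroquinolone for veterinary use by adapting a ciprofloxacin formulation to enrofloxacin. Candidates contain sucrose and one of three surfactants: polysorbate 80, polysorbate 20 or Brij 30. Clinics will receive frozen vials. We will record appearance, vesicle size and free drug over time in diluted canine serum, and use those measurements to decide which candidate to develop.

Screen every candidate after thawing, then rank the survivors separately on burst and subsequent release. Vials will be inspected immediately and at thirty minutes, and rejected for deposits or increasing turbidity. Sucrose cannot be assumed to protect them: with ciprofloxacin liposomes, polysorbate 80 causes agglomeration where polysorbate 20 and Brij 30 do not.

Burst, B, will be the percentage free at time zero. Subsequent release will be 100 × (R30 − B)/(100 − B), with R30 the percentage free at thirty minutes. Both will be compared with matched unfrozen samples. Ranking on R30 alone would reward leakage during freeze-thaw. With ciprofloxacin, compatible surfactants mostly add burst, while the crystallized remainder leaves about half as fast as before freezing.

We will overlay each curve with B + (1 − B/100) × F(t), where F(t) is percentage release from a surfactant-free frozen control. Agreement will support a change in burst alone.

The ciprofloxacin evidence is narrow, and enrofloxacin may not crystallize similarly. We will therefore screen several concentrations of each surfactant and look for crystals by cryo-electron microscopy.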